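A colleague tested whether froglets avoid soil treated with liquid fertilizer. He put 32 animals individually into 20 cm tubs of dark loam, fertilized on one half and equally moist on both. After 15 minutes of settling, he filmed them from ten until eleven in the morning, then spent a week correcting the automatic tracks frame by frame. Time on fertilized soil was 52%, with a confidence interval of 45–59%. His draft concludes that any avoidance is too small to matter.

The filming stopped at eleven, only 75 minutes after the froglets went in. By then some may not have moved, and others may not have picked a resting place. A surface that gets half their time early on could get a quarter or less across a day. His lower limit of 45% applies to that morning hour alone, and neither careful tracking nor 32 animals extends its reach.

The draft should say that no avoidance was detected in the hour observed and that the test was too short to establish whether the fertilizer is avoided. He should then repeat it.

1. Film for about 24 hours, with infrared illumination through the night. This is the change that matters most.

2. Read positions by eye every 15–60 minutes. Sparse scoring barely affects mean occupancy and gets around the tracker's trouble with dark loam, although a marginal effect may lose significance.

3. Ignore a 2.5 cm band at the border, and compute 100 × fertilized counts / (fertilized counts + clean counts) per froglet.

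4. Apply a Wilcoxon signed-rank test against 50%, controlling the false discovery rate if he adds other fertilizers. Keep the generous sample, because individuals vary greatly.

5. Verify that the froglets sampled both soils, and graph occupancy by hour and cumulatively. A cumulative curve still moving at the end calls for a longer run.

6. If usable tracks are available, divide distance by time for each side. Greater movement on fertilized soil would be consistent with unwillingness to rest there, but would not be separate proof.

The case for a full day comes from one toad species on sprayed sand, so his own curves must show whether it suits froglets on loam. They may indeed prove indifferent, but he cannot yet say so.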